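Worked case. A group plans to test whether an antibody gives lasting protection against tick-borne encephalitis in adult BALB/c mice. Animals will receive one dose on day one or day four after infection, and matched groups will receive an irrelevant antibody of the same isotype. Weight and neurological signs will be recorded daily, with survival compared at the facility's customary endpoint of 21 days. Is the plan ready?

Nonspecific effects of injected immunoglobulin are the familiar concern, and the isotype groups cover them. Less conspicuous is that a permanent benefit will be inferred from a transient exposure. A replicating agent can outlast its inhibitor, and unless another defence has developed meanwhile, the disease resumes.

Here the inhibitor is a dose only 17 or 20 days old at the endpoint, and the other defence is the mouse's adaptive response. Any animal due to sicken later would be recorded as protected, inflating efficacy.

The plan needs extending. In lyssavirus infection, one dose may merely put off disease despite normal immunity: virus can climb again two to three weeks after treatment, and deaths can occur beyond two months. Laboratories' results conflict, and the same course in tick-borne encephalitis is only a suspicion. To settle it, follow survivors for about four months and assay their brains by quantitative RT-PCR. Add treated mice lacking adaptive immunity, which should show how much delay antibody alone provides. Relapse on a similar schedule in BALB/c mice would suggest failed host control. Expect day one to outperform day four, but, given slender evidence of a reversal with a lyssavirus, confirm this from each group's long-term survival.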